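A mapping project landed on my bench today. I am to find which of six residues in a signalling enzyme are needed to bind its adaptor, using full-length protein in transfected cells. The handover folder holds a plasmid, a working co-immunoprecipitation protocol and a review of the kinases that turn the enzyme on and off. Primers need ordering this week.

Most people would order six alanine mutants and see which lose the adaptor. But this enzyme has a phosphorylation off switch, and a distant substitution could trip it, mimicking a broken contact. I will therefore locate the inhibitory site and build each mutant with and without alanine there. Counting both parents, that makes fourteen constructs. I will measure adaptor and site phosphorylation per unit of precipitated enzyme, judging each mutant against its own parent. More phosphate plus restored binding in the double suggests regulation. Failure in both versions suggests contact, pending a folding check.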